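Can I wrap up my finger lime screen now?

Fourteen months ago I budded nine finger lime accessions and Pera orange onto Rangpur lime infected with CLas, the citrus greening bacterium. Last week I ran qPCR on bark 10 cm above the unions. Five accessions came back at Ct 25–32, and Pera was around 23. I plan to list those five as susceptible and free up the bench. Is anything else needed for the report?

Keep those five, mark them unresolved, and test their leaves separately from their stems. An infected rootstock probably feeds bacteria into the scion, and qPCR counts them living or dead. Positive bark is therefore common on scions whose leaves stay clean and whose budwood infects nothing. It can extend to the tip and occasionally rival sweet orange, so sampling higher or demanding a lower Ct will not fix it.

Put all nine accessions and Pera through this sequence.

1. Check every rootstock. Use Ct 34 or below for positive, 34–36 for suspect, and over 36 for negative as starting values. Infected bark often gives 28–33, so tighter limits would exclude valid plants.
2. Sample midribs and young flush on several dates, preferably across two years.
3. Graft two apical budwood pieces, each 3–5 cm, onto healthy sweet orange, saving part of each for qPCR. Avoid bark patches, which often fail. Tip-prune at three months, then test recipient leaves at 12 and 24 months.
4. If you have room, root cuttings and test their leaves ten months later. Take them soon, as a declining rootstock can kill a resistant scion. Decline itself is no reason to reject one.
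5. Only then, cut the scions to 5 cm above the union and test new leaves at 30 days. Regrowth draws bacteria up, and this costs no bench space.

Discard accessions with reproducibly infected leaves or transmission like Pera's. Keep those with negative leaves, regrowth, and recipients, provided Pera becomes positive. Negative shoot tips add confidence. Otherwise, write "apparently resistant, with bacterial DNA in stems". Enter failed grafts and cuttings as missing.

The approach rests on a few genotypes on one rootstock. It cannot exclude faint or transient infection or establish field resistance, so continue testing whatever you keep.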